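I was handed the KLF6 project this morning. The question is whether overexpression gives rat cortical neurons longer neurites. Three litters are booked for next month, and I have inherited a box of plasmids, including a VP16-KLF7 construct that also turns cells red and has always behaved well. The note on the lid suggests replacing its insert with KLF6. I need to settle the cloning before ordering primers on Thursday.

The map shows a 2A peptide ahead of mCherry, so I won't copy it. VP16-KLF7 tolerates that layout, but KLF6-2A-mCherry can lose most of its effect, and I could spend three litters on a false negative. Nobody knows whether leftover residues, incomplete separation or lower expression is responsible. Red cells wouldn't reassure me.

My primers must therefore keep the stop codon. I'll put plain wildtype KLF6 under CMV and make a matching EBFP control. Every 5 µg of DNA will contain 4 µg of either plasmid plus 1 µg of a separate EGFP plasmid. Won't some green cells lack KLF6? A few will, but that should cost under a tenth of the effect, and I'll check by immunostaining.

I'll dissect around postnatal day 7, when baseline growth is lower, fix three days later, trace βIII-tubulin in at least 200 green neurons per condition, and compare culture means across litters.

The evidence on 2A is thin. If I ever want the red version, it must first match untagged KLF6 side by side.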